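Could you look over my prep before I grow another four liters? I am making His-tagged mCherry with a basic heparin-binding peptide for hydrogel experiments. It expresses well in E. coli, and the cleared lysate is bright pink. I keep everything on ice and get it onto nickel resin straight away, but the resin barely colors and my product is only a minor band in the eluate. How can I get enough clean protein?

Improve binding before growing more cells. Basic peptides can spoil capture of soluble protein, possibly by masking the tag, and speed is unlikely to fix that. Bring your uncentrifuged lysate, with EDTA-free protease inhibitors, to 0.2% sarkosyl and rock it for 15–18 hours at room temperature. Then clarify, load, wash, and elute with imidazole buffer that also contains 0.2% sarkosyl. Dialyze, and verify that the protein is intact and normally bright. Experience is limited to a few proteins, so run an untreated half alongside and blot both flow-throughs and washes.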